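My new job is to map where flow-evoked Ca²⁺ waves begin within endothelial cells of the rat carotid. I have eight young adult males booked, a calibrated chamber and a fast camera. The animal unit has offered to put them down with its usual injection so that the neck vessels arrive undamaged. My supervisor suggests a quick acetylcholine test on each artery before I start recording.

That injection could cost me the very waves I want to map. Some pentobarbital brands, Pentoject among them, nearly abolish flow responses however well I wash, yet acetylcholine still works. I will request approved CO₂ euthanasia, with femoral exsanguination to spare the carotids. If the unit insists on injecting, I will note the exact product and compare it with CO₂ in a few rats, counting cells that respond to flow alone. Euthatal appears to preserve the response, but the evidence is slim, so I would check that too.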